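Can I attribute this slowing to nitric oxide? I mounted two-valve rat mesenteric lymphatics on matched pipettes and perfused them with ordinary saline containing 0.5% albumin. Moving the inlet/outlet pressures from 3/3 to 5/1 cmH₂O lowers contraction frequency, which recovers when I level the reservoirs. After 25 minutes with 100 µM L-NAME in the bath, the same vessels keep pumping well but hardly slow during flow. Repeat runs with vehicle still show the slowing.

Best answer: Yes, that supports a nitric oxide dependent response. Trouble arises with segments containing three or four valves, which rarely respond at this gradient, probably because shear is too low. Adding L-arginine helps those vessels respond but can defeat L-NAME. Yours have two valves and already slow in ordinary albumin saline, so neither concern applies.

Keep your preparation as it is. Express frequency during flow as a percentage of the preceding 3/3 baseline, compare each vessel before and after L-NAME, and report that change alongside the vehicle repeats.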